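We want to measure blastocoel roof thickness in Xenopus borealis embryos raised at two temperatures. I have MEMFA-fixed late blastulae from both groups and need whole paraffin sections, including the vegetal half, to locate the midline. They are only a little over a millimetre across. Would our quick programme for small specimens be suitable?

I would replace its brief clearing step with **12–16 hours in pure xylene**. Although xylene is known for making tissue brittle, yolk-laden early embryos reportedly cut better after a night in it, perhaps because yolk gives up alcohol slowly. After 24 hours in 70% ethanol, use absolute ethanol and then absolute isopropanol for an hour each. Clear overnight, infiltrate with wax for one hour at 65°C, and embed. This is one laboratory's unquantified finding, so first confirm on spare embryos that the yolk and roof remain intact.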